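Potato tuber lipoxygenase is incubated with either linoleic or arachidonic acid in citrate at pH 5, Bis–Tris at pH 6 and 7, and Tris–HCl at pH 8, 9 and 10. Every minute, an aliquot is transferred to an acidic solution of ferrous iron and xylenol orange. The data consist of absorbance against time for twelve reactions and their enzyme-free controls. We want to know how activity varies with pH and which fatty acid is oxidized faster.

Hydroperoxide oxidizes ferrous iron to ferric iron, which forms a colored complex with the dye. In the linear range,

A = A₀ + k(b, p) × c,

where A₀ is the control absorbance, c is the concentration formed, and k is the response to product p in condition b, meaning one buffer at one pH.

A true rate v therefore produces dA/dt = k(b, p) × v. Dividing by a single reference slope k₀ gives

apparent rate = v × k(b, p) / k₀.

The pH profile keeps its shape only if k is constant across conditions. Excess acid does not ensure this, and k can roughly double between pH 8 and 10 in Tris. Because the error is a multiplier, time courses remain straight and replicates agree while the optimum may move. It follows that k must be measured for every b.

1. Dilute cumene hydroperoxide standards, including a zero, in all six reaction buffers, keeping batch and concentration identical. Phosphate is unsuitable because it binds the iron.
2. Add 30 µL of each standard, aliquot or control to 150 µL of fresh reagent (0.29 mM xylenol orange, 2.0 mM ferrous sulfate and 440 mM perchloric acid in 9:1 methanol/water). Measure A at 570 nm after 15 minutes at room temperature.
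3. Obtain each k(b, cumene) from its own linear region, which ends near 100 µM.
4. Compute cumene equivalents as (A − A₀) / k(b, cumene).
5. Measure product standards alongside, and multiply by k(b, cumene) / k(b, p). These two products respond roughly 20 to 30 percent more weakly than the cumene standard, and unequally, so this affects the substrate comparison.
6. Regress c on time to obtain v, and compare the rates.

The derivation does not explain why k varies. That remains unresolved, and the buffer dependence is known only from cumene standards. Test the result by assaying the same known product concentration in all six buffers, which should give a flat profile after conversion.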